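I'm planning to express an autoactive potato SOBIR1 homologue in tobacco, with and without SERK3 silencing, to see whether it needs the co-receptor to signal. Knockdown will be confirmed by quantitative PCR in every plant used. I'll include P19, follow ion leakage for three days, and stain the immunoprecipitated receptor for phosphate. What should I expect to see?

Failed silencing is the common fear, but your PCR covers that.

I'd think more about what else goes when the protein goes. Where two properties rest on one support, an attack on either can bring down both. Prolines put into a herpes surface protein to prevent its final shape also disfavour its starting shape, probably because the two share a straight helix.

SERK3 might likewise support both signalling and receptor accumulation. I'd expect less leakage and a fainter band, but those could overstate its signalling role.

In Nicotiana benthamiana, BAK1/SERK3 silencing lowers Arabidopsis SOBIR1 protein, whereas killing the receptor's kinase raises it. Your pair may differ, so measure receptor recovered from equal total protein at about 40 hours. If it falls, treat the knockdown as confounded. Also compare wild-type BAK1 with dominant-negative D416N and C408Y in unsilenced plants, matching receptor levels and dividing Pro-Q Diamond staining by Sypro Ruby staining.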